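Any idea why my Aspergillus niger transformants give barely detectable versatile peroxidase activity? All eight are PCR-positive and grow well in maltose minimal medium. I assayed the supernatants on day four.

The likeliest cause is the minimal medium, which supplies neither protein nor heme. Hemoglobin often helps, but for the related manganese peroxidase, heme-free protein can do as well, possibly by diverting proteases. This may not hold for your strain and enzyme, so test both.

Regrow three or four transformants unsupplemented and with, separately, 5 g/L soy protein, 7.5 g/L skim milk (both from autoclaved stocks), 5 g/L filter-sterilized hemoglobin or 500 mg/L hemin freshly dissolved in dilute NaOH. Serum albumin is a poor substitute for soy or milk. Assay daily from days two to six alongside the supplemented parent strain, since heme itself gives some background. Pursue heme supply only if hemin helps, alone or on top of protein.

If that isn't enough, consider these next:

- Acidification and proteases may be destroying the enzyme, as A. niger readily drops minimal medium below pH 3. Check the pH, compare starting at 4.5 with buffering near 6 in 100 mM MES, add 1 to 2 mM calcium chloride and grow at 25 to 28 °C.
- The assay may be missing it. Try 0.5 mM manganese sulfate in 100 mM tartrate at pH 5 with fresh 0.1 mM peroxide, reading at 238 nm, or ABTS at pH 3.5 for sensitivity. Spike active peroxidase into the supernatant to check for inhibition.
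- Expression or secretion may be poor, since PCR only shows that the DNA is present. Confirm that maltose induces your promoter, then check the transcript and blot both supernatant and mycelium.

No transcript means checking the cassette and screening more transformants, while protein stuck in the cells calls for another signal peptide or a glucoamylase fusion. If you see degradation fragments, move to a protease-deficient host, such as a prtT deletion, and keep supplementing.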